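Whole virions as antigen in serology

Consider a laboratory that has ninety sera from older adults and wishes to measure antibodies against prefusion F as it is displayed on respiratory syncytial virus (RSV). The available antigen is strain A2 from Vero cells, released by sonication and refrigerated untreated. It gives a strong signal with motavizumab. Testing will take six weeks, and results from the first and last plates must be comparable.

Untreated virus is not necessarily native virus. F refolds spontaneously and irreversibly, so its prefusion form can be scarce after sonication and almost absent after three days at 4 °C. Motavizumab binds both conformations and conceals the loss. This project needs fresh antigen, fixed promptly.

1. Establish a sandwich ELISA with prefusion-specific AM22 and motavizumab as detectors, using a capture antibody that blocks neither. Titrate samples alongside stabilized prefusion protein.

2. For each detector, select an absorbance in the linear range. Multiply the standard concentration at that absorbance by the sample dilution factor giving the same absorbance. The relative prefusion level is the AM22 concentration divided by the motavizumab concentration.

3. Select the harvest time by this ratio, beginning around 60 hours after infection. Scrape and clarify cold, without sonicating, and measure at once. Use any unfixed virus that day.

4. Fix the rest while fresh, because fixation cannot undo refolding. Test a formaldehyde series for 12–24 hours at room temperature, with an untreated control. Expect a window of roughly 0.02–0.18%, with 0.05% a sensible starting point. At 0.01% or less, decay continues, while near 0.3% and above, both antibodies lose binding.

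5. Take the middle of your own window, requiring a high ratio and retained total F. Record whether percentages refer to formaldehyde or formalin.

6. Dialyze into 550 mM sodium chloride, since low salt may promote refolding. Store at −80 °C and verify inactivation separately.

7. Compare fresh, aged and fixed aliquots across the six weeks. Losing only AM22 binding indicates refolding, provided AM22 still detects the standard. Losing both signals suggests overfixation, lost antigen or failed capture.

These values rest on limited evidence from one strain and cell line, which makes the local checks necessary. The ratio establishes neither infectivity nor vaccine safety.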